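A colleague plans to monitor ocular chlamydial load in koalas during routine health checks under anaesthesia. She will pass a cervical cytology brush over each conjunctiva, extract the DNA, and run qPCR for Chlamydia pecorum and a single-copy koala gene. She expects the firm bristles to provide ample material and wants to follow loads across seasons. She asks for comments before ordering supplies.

The choice of brush needs testing, because firm bristles do not guarantee more DNA. On healthy conjunctiva in anaesthetised cats, at least one small flocked swab recovers roughly five to six times more host DNA on average. Koalas may differ, but a loss of that size is worth looking for.

She should take a Copan FLOQSwab as her starting candidate and try it in 8 to 10 koalas with healthy eyes. Each animal gets the swab in a randomly chosen eye and the brush in the other, with the same strokes and contact time. After her usual extraction, she should subtract the swab's host gene cycle threshold from the brush's for each koala. Pairing keeps differences between animals from obscuring the answer. This can expose a gap of around 2.5 cycles, though it will miss a slight one.

Any claim of better chlamydial detection would need a separate comparison in infected koalas.

She should order the swab if its thresholds are clearly lower, keep the brush if it clearly yields more and is tolerated, and otherwise let handling and welfare decide.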